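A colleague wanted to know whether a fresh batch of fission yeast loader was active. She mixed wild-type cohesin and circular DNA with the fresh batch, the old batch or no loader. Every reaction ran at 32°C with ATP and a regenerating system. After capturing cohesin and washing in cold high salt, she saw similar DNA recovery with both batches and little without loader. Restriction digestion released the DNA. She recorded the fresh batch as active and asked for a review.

Her conclusion is sound. Cold washes become misleading when hydrolysis is blocked, for example by ADP·BeF₃ or Walker B substitutions. Cohesin and its loader then accumulate in an intermediate that already surrounds DNA and mimics finished loading, even on digestion. Such comparisons need a long incubation in warm, concentrated salt.

All of her reactions contained wild-type cohesin with a steady supply of ATP at a temperature that supports hydrolysis. Nothing held the complexes at that intermediate, and DNA retained under these conditions largely represents completed loading. An extra warm incubation is unnecessary for this batch check.

She should finish in the usual way, dividing recovered DNA by input and confirming that similar amounts of cohesin were captured. The tube without loader shows that recovery is stimulated by the added protein, and release on cutting supports topological binding. If she also wants to claim equal potency, she should titrate both batches, because saturating amounts can hide a difference. The fresh batch can go into use.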